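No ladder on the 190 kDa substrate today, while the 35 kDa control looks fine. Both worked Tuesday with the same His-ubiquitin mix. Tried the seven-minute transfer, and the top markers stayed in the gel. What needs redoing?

Probably just the gel and transfer. If the top markers stayed behind, so did your 190 kDa substrate and its larger conjugates, while the 35 kDa control transferred easily.

1. If you still have the gel, wet and unfixed, transfer it again onto a fresh membrane now. Otherwise, run leftover reaction on a 3 to 8% Tris-acetate or 6% Tris-glycine gel, using a separate or gradient gel if needed to retain the control.
2. Go back to Tuesday's transfer method, or wet transfer overnight at 30 V and 4 °C in Tris-glycine with 10% methanol and 0.02 to 0.05% SDS. If you must use the rapid system, choose its high molecular weight program, usually 10 minutes or a little longer.
3. Keep the very top of the gel attached, since heavily modified substrate can sit just below the wells.
4. Before blocking, check that the top markers have reached the membrane and left the gel.

Repeat the reaction only if you have no sample left, or if a good transfer shows unmodified substrate with no ladder. In that case, use a fresh substrate aliquot.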